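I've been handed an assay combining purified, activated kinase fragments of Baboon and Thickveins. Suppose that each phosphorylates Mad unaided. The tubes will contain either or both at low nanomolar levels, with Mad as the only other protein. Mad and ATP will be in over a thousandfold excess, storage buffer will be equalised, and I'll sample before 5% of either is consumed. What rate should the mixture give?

Glycerol carried in with a second enzyme is the obvious concern, but every tube gets equal storage buffer. Putting two catalysts together does raise the question of whether one will crowd the other out of something scarce. In one RNA polymerase assay, an added nucleotide can abolish the product, probably by displacing a poorly seated primer from the active site.

These very receptors conflict in wing discs, where excess activated Baboon lowers phospho-Mad, probably by depriving Thickveins of Punt. That requires dependence on a common, limited partner. My tubes contain no Punt, neither fragment needs it, and there is far too little enzyme to tie up the substrates.

I'll expect roughly the sum of the two separate rates and run the assay as written.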